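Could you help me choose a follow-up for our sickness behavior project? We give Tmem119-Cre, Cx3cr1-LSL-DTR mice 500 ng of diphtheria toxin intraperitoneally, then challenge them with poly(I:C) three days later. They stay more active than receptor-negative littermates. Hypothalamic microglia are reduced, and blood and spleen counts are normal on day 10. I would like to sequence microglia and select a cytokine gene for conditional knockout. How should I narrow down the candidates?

First establish that the effect belongs to microglia, or you may sequence the wrong cells. Adult lung interstitial macrophages express both your drivers and are eliminated by approximately a tenth of your dose. You have probably removed them too, and day 10 blood and spleen would not reveal it.

1. Survey both genes across the body, and collect lung plus other organs with double-positive cells.
2. Give 0, 50, about 150 or 500 ng, retaining your littermate controls. Sample brain and periphery on days 1, 3 and 7 and during testing, since lung numbers can rebound within a week.
3. Record absolute counts, keeping interstitial and alveolar macrophages apart.
4. Repeat the challenge with a low-dose group, once you have confirmed lung depletion and intact microglia throughout testing. Check carefully, because recovery starts near day 3.

If that group also stays active, microglial loss is unlikely to be the whole explanation, so profile lung macrophages as well. Otherwise, microglia remain plausible, though other high-dose effects are still possible. A behavioral role for these lung cells is unproven.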